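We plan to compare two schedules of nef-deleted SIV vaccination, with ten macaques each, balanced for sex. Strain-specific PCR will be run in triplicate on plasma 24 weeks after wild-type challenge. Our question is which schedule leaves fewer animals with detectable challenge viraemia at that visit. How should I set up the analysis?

One late reading misses anything that flares and resolves beforehand. Some of your negatives may thus have been infected and regained control. To claim that infection was prevented, you would need to test lymph node T cells against challenge-specific Nef peptides, stain tissue for wild-type Nef, and separate out the animals with only those traces.

But you are asking who is viraemic at week 24. An animal that cleared the virus and one that never acquired it both correctly count as no, so distinguishing them cannot change your totals.

Use PCR as planned. Fix the detection threshold beforehand, reduce each triplicate to one call per animal, and compare schedules by Fisher's exact test. Report the proportions viraemic, with confidence intervals.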